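Dear student,

Tracking a plant's health through days of bright cold is usually done with strong light pulses, which reveal how well it photosynthesizes. Limited evidence suggests that pulsing more than hourly depresses that very performance, possibly because chilled leaves cannot handle the surges. The weather then gets the blame.

Retinal physiologists have similar trouble when they anaesthetize mice with urethane to record the rhythm of a degenerating retina. The signal looks beautifully sharp, but the drug has made it slower and more regular, and nobody knows how. In each case, a step taken to get better data alters the biology. That brings me to your project.

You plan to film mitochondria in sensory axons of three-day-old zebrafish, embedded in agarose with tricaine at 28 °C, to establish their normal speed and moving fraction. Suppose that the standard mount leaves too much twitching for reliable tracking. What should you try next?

Notice that all your fish are medicated for the camera's sake. A shift common to them all would be invisible, and a higher dose might enlarge it. More tricaine would be like more frequent pulses, and the steadier movie could be as deceptive as that sharp retinal signal. Unlike the botanist, though, you can't simply space out the exposure, because you need continuous stillness.

I can't tell you whether tricaine biases your axons, or which way. But in C. elegans touch neurons, 3 mM levamisole roughly doubles the fraction of mitochondria moving, even within the same restraining device, while anterograde speed drops by about a quarter. A paralytic can inflate one measure and depress another.

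So try better mechanical restraint next, such as a fitted channel. Within your welfare protocol, compare age-matched fish given the channel alone, tricaine alone and both. Keep jitter below one fixed movement threshold, and analyse fraction and speed separately. If either follows the drug, take your baseline from the channel alone, and never pool treated and untreated fish.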